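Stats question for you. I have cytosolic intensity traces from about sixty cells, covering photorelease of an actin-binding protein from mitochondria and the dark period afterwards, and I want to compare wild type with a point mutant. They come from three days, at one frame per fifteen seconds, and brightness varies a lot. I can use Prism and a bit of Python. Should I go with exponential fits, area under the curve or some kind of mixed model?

Use exponential fits to describe each cell, then compare the fitted values in a way that accounts for day. I'd skip area under the curve as the main measure because it mixes how much is released with how quickly it is recaptured.

First subtract background and divide each trace by its own mean before stimulation, which removes the brightness scale. If bleaching is noticeable, correct using whole-cell intensity or unstimulated cells imaged identically. Take release amplitude from the lit plateau, then fit the dark period with Prism's one phase decay, setting time zero at light off and leaving the plateau free. Check the residuals and apply the same exclusion rules to both groups.

Check that each cell recovers before averaging. If this is LOVTRAP, the TOM20-LOV2 anchor can aggregate, so some cells may release normally but recapture poorly, which could be mistaken for tighter actin binding. Calculate the fraction recovered as (lit − end)/(lit − baseline), compare half-times only in cells that recapture, and report how many you excluded per construct.

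At fifteen seconds per frame, release is probably too fast to fit. Recovery should be fine if its half-time is about thirty seconds or more and you recorded four or five half-times. If the fits are poorly constrained, use the fraction recovered at a fixed time instead.

Choose one primary outcome, probably recovery half-time if the mutation alters actin binding. Average the log half-times for each construct on each day and run a paired t test on the three pairs, assuming both were imaged each day. Report the fold difference with its 95% confidence interval, and plot all cells coloured by day with the day means on top. Three days gives limited power, so another day or two will help more than extra cells.

Do plot half-time and amplitude against starting brightness, because normalising won't remove real expression effects such as anchor saturation. If there's a trend, a mixed model becomes useful. In statsmodels, use construct, day and log brightness as fixed effects and dish as a random intercept, treating its p values cautiously with so few dishes. Recovery also includes the photoswitch's own reset time, so similar half-times don't prove similar actin binding.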